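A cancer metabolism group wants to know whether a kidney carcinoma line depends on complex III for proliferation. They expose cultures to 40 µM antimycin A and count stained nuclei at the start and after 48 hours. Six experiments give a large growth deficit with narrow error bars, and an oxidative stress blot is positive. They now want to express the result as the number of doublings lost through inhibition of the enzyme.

Estimate the deficit separately for about three antimycin lots from two or more suppliers, tested together across doses in the same serum. The reason follows from what produces a count.

Doublings are D = log2(final count/initial count). For a given lot, a simple model is:

D(vehicle) − D(lot) = T + L + e.

Here T is the effect of blocking complex III, L is any further effect of that lot of fermentation product, and e is experimental noise.

Repetition averages down e and leaves L untouched. Saturation fixes T, while L may keep growing with dose. An oxidative marker can respond to inhibition whatever L is. Six precise experiments therefore still estimate T + L.

Changing lots, with oxygen consumption confirmed blocked throughout, holds T constant while letting L vary. If one lot permits continued division, T alone is insufficient for arrest. Agreement supports T, especially if unrelated myxothiazol matches. Averaging discordant lots merely mixes the terms again.

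In H9c2 cells at 50 µM, lot can decide between arrest and nearly normal growth despite similar peroxiredoxin hyperoxidation. Its importance in carcinoma cells must be measured.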